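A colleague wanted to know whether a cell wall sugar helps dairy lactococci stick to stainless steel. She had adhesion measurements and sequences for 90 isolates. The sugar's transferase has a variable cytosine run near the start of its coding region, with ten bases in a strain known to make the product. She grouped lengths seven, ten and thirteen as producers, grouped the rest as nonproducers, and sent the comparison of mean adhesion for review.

The producer group needs rebuilding before this comparison can be interpreted. Seven and thirteen preserve the frame but remove or add a residue, which the enzyme may not tolerate. Including inactive isolates could hide a real effect on adhesion. Compare otherwise identical ten-base alleles with frameshifted ones, leaving producer status missing for seven and thirteen. Such sensitivity is established for only one enzyme, so neither length can be assumed OFF. Assign them once sugar assays agree across several independent isolates of each, with tracts rechecked, the acceptor confirmed, and active and frameshifted controls included.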